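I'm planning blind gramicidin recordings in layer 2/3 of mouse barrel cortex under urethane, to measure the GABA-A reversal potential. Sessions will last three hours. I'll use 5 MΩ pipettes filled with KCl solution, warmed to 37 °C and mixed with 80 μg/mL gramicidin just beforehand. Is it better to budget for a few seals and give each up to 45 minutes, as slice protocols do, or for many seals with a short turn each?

Best answer: Your choice is really about when to give up on an attempt that can be repeated, and one of your candidate deadlines comes from a different preparation. Patience pays only if some attempts succeed late. Where the successes all arrive early, the rest of the allowance goes entirely to failures, and is taken from attempts that might have worked.

Here each seal is an attempt, and the three hours are all you have to spend. Four stubborn patches at 45 minutes apiece would consume the session, even before counting the search for cells. You could go home thinking the method hardly works, having barely tried it.

With your solution in living mouse cortex, usable patches fall from roughly 1,100 MΩ to about 50 MΩ in series resistance within ten minutes of sealing. Those still above 100 MΩ then reportedly never become usable. Nobody knows why the process is so quick, and the cutoff rests on one laboratory's experience.

So take the short turns. Start a timer at the gigaseal and apply −10 mV steps every 30–60 seconds. Record once the resistance levels off below 100 MΩ. If it is higher at ten minutes, change pipettes, even if it is creeping down. That returns 35 minutes to you per failure.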